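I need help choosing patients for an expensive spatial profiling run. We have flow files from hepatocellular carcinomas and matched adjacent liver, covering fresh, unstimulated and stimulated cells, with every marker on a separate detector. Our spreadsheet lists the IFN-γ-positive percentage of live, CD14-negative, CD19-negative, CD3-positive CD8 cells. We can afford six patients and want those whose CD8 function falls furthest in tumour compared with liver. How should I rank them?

Regate before ranking, because your spreadsheet omits some of the strongest cytokine producers. Hepatic CD8 T cells can carry CD14, probably obtained from myeloid cells, and their share can be severalfold larger in these tumours. Excluding them may make a responsive tumour look suppressed.

1. Remove the CD14-negative requirement. Keep lymphocyte scatter, strict singlets, viability, CD45, CD19 exclusion, CD3 and CD8.
2. Split the resulting cells by CD14 against a fluorescence-minus-one or isotype control. Compare size, CD45 and CD3 or T-cell receptor intensity to screen for doublets.
3. Obtain the CD14-positive fraction, f, from each fresh file, since incubation can raise it.
4. Find the IFN-γ-positive proportions among CD14-positive cells, p, and CD14-negative cells, q. Your spreadsheet holds q, so add f(p − q) to obtain the total. Keep unstimulated values alongside it, because these cells also make cytokine at rest.
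5. Rank patients by total liver response minus total tumour response, and take the top six.

Other groups' experience of this subset is mixed, so check whether f is substantial in your files and whether the shortlist changes.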